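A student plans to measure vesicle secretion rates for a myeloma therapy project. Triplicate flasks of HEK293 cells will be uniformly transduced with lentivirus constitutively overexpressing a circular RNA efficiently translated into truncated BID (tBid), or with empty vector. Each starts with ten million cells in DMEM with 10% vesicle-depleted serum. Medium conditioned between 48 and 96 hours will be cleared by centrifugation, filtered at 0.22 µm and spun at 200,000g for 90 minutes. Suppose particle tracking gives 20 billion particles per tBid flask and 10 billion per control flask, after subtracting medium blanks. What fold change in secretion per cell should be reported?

I'm picturing a HEK293 cell after transduction. Within roughly a day or two it is making tBid, which is already the active form of BID. It goes to mitochondria and activates BAX and BAK, releasing cytochrome c, with death following within hours. Could the cell resist? HEK293 cells carry adenoviral E1B-19K, which offers some protection, but I would not expect it to withstand sustained, efficient tBid production. Since transduction is uniform, much of the culture will probably be dying before or during collection.

Dying cells shed small vesicles and fragments. Clearing and filtration remove large apoptotic bodies, but smaller material passes through, pellets at 200,000g and is counted by particle tracking. Medium blanks cannot correct for that. Meanwhile, control cells keep dividing, so the equal starting numbers no longer apply. Both distortions could easily match or exceed a twofold difference.

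I would report no fold change in secretion per cell. The result is twice as many particles per flask, probably largely from apoptosis, and dividing by surviving cells would inflate it further. The student should measure viable counts and caspase activation throughout collection, then repeat in apoptosis-resistant producers, such as BAX/BAK knockouts, or with tBid translation suppressed, normalising to viable cell-hours.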